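At a glance, neurons left blank by a tracer seem to lack the traced connection. In developing mouse cortex, that reading is unsafe: small injections into descending pathways miss the earliest-born neurons. Classifying by exclusion puts them in the wrong group and can invert the inferred order of birth.

In mouse hearts shortly after injury, a reporter for the activation protein αSMA misses most fibroblasts containing it, probably by switching on late. Glowing cells are mostly genuine, but dark ones are a mixture. Both labels are more trustworthy when present than when absent.

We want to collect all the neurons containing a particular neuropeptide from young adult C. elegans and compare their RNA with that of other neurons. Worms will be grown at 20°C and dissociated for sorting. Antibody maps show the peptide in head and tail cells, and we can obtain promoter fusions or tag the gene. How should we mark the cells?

Sorting will make a label's reach define a biological class. Any members it misses enter the comparison group and weaken the contrast.

- The intended class is peptide-containing neurons, like descending neurons or activated fibroblasts.
- The label is a transgene, like the tracer or heart reporter.
- The escapers could be a whole tail group, like the earliest-born cortical cells.

Genes distinguishing the missed neurons could thus be overlooked. Unlike the heart's gap, one caused by missing regulatory DNA need not close with time.

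This remains a suspicion in worms, but has a close precedent in flies. One sNPF-GAL4 line labels mushroom bodies well while rarely revealing the four small ventrolateral and two dorsolateral clock neurons per hemisphere that contain sNPF. Provisional expectations are about zero in females and under 0.5 of each in males, even with antibody-enhanced GFP. Therefore, co-stain each candidate worm line for the peptide at the harvest age. Score head and tail cells separately, and sort only with a line that marks nearly all of both.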